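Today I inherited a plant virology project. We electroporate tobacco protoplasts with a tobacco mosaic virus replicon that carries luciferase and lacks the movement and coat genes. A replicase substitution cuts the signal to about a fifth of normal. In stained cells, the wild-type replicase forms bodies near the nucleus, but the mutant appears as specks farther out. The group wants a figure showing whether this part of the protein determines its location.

The mutant differs from wild type in both its sequence and how much it replicates. Perhaps any feeble replicon makes outlying specks. The comparison I most need is therefore with replicons that are just as feeble for unrelated reasons.

1. I will stay with the protoplast replicon, where the difference appeared.

2. I will pick two similarly impaired mutants in a functionally separate region. Neighboring substitutions are less convincing because they could share a mechanism.

3. I will verify the match at the imaging time. Replication equals late luciferase divided by early luciferase, relative to that ratio for wild type. Hepatitis C work uses four hours as the baseline and images at 72 to 96 hours, but I must choose times that suit protoplasts. Blots must also show similar drops in replicase.

4. I will stain wild type, my mutant, both controls and a polymerase-dead background sample together, adding double-stranded RNA staining to see whether it moves too.

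5. In randomly selected positive cells, I will measure each speck's shortest distance to the nuclear outline and count specks separately. I will summarize per cell and compare independent preparations.

6. If the controls resemble wild type and mine differs, low replication is not a sufficient explanation. If they resemble mine, specificity remains unproven. Fewer specks would persuade me less than displaced ones.

7. I will keep cell density equal. If the cultures diverge, I can mix separately electroporated, distinguishably tagged replicon samples on one coverslip, provided the tags leave replication unchanged.

Plasmid-expressed replicase could add information, but I would check either outcome against replicating cells. Hepatitis C NS5A mutants can cluster from plasmids yet look normal in replicons, and plasmid reports sometimes conflict. Even for that virus, labs have mixed results, so I must test reproducibility here. My legend will not claim that mislocalization causes the poor replication.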